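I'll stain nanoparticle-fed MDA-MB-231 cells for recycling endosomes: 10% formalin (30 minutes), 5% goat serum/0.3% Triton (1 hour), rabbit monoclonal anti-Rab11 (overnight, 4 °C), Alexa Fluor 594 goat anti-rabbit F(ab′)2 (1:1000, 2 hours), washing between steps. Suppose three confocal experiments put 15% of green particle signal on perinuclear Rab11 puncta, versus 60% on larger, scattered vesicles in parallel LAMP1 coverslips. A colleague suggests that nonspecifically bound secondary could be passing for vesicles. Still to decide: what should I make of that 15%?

For your colleague's explanation to work, stray secondary would have to form perinuclear puncta bright enough to pass your threshold. Goat serum blocks sticky sites, including residual aldehydes, the F(ab′)2 lacks Fc, and dilution and washing usually leave only faint haze. If the LAMP1 coverslips share that secondary, their different pattern also argues that the primaries determine the staining. A particle-fed, no-primary coverslip would confirm this, including any sticking to particles, but I expect it to be dark.

Formalin adds some green autofluorescence, and Triton can extract unbound particle dyes. However, signal concentrated in LAMP1 vesicles fits retained endocytic cargo, and nothing you describe suggests wholesale redistribution. The more relevant limit is perinuclear crowding, where neighbouring vesicles blur together. That could contribute part of the 15%, which you can estimate by shifting one channel slightly within that region.

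I would read the result as a minor pool of particle signal associated with Rab11 recycling endosomes, with most in late endosomes and lysosomes. Nonspecific secondary is unlikely to explain it. Report 15% as the overlap at that time point, since it does not measure the fraction of particles recycled out of the cell.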